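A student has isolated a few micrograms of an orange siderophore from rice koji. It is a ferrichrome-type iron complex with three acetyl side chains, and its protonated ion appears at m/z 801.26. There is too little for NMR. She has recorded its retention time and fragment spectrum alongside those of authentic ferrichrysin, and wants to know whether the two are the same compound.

A fragment spectrum arises when collisions energize a selected ion and it breaks along its easiest routes. Peak positions give the masses of the pieces, and heights reflect how those routes compete. It follows that geometric isomers, whose corresponding pieces weigh the same, can be distinguished only if geometry changes the competition.

For ferrichromes bearing cis or trans anhydromevalonyl groups, it changes little while iron is bound. Those samples need the iron removed, after which the protonated trans ligand expels hydroxyornithine (130.074 Da) and the cis ligand mainly sheds acyl groups (112.052 Da).

That difficulty requires a carbon–carbon double bond in the side chain. This compound carries acetyl groups, which have none. There is therefore no side-chain geometry to reveal, and stripping the iron would spend scarce material needlessly.

She should compare the intact complexes in the ordinary way. Agreement in precursor mass, retention time, fragment masses and relative intensities under identical settings supports ferrichrysin, and a single peak on co-injection strengthens the identification.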